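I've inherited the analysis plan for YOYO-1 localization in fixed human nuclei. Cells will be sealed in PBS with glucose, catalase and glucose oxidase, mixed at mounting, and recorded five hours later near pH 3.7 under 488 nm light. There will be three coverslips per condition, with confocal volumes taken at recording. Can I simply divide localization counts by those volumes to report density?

A density depends on its denominator, and even fixed objects can change size when their medium changes suddenly. Nuclei put straight into pH 3.6 lose about 40% of their volume, by an unknown mechanism, raising density about 1.7-fold over the value in PBS.

That requires an abrupt drop, and I don't have one. Buffer mixed at mounting starts near neutral and sours over hours, which distorts much less. My volumes also describe the nuclei as recorded. I'll divide each count by its measured volume, apply no factor of 0.6, and summarise by coverslip as planned.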